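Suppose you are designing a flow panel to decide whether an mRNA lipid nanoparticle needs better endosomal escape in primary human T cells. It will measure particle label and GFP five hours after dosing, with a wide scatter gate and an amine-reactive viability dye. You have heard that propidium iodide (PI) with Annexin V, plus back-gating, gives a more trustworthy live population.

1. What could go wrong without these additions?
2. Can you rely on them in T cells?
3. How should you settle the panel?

Answer 1. You could blame escape for cell damage. Trypsinised, MC3-treated HeLa cells include a membrane-compromised group with low forward scatter, almost normal uptake and practically no early GFP. eFluor 450 lets about half through as live.

Answer 2. PI/Annexin V labels that entire HeLa group. T cells are different cells and need no trypsin, so neither the problem nor a clean separation on scatter is assured. A pilot should decide.

Answer 3. Compare treated and untreated T cells at the planned dose and time. Give half of each sample the amine dye. Incubate the rest, unfixed, in 100 µL of binding buffer with 5 µg/mL PI and titrated Annexin V for 15–30 minutes in darkness at room temperature. Add 400 µL of buffer and read without washing. Back-gate particle-positive, GFP-negative "live" cells onto scatter. With matching stains and no low-scatter group, keep the original panel. Otherwise, add PI/Annexin V, trial a stain-negative main-population gate, and count damaged cells separately before deciding to reformulate.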